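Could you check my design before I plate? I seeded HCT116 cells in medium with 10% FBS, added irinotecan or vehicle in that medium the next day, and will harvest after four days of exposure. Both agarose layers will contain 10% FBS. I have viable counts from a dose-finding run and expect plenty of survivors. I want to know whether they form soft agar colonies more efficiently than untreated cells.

Your two arms are sufficient. An additional parental control matters when cells spend the days before harvest in reduced serum, which can suppress colony formation even in full-serum agar and exaggerate a drug's apparent benefit. Your cells have been in 10% FBS since seeding, so the vehicle arm is already both serum-matched and a full-serum baseline.

Harvest both arms identically and plate equal viable numbers in triplicate. Count colonies after 10 to 20 days, divide by viable cells plated, and report treated minus vehicle efficiency across independent repeats.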